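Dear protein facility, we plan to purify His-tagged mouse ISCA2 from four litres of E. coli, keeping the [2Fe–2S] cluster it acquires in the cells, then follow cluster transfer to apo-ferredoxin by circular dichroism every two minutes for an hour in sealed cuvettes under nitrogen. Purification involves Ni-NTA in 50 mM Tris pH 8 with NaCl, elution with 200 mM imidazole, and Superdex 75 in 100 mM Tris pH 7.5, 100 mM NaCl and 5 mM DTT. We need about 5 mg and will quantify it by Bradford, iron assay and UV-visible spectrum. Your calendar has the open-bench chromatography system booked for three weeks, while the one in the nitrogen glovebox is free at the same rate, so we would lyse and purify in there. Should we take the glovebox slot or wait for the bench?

Let's follow the cluster from the moment the cells break. It leaves a reducing cytoplasm and spends hours bound at a fairly exposed site, on a protein whose job is to hand it on. On the bench it would meet oxygen, which can degrade it and oxidise the cysteines that hold it. DTT in air, with traces of iron, can also generate peroxide. Under nitrogen we avoid both problems.

Could we lose anything by excluding air? If the cluster needed oxygen to form during purification, we might, but ours is assembled in the cells and we only need to keep it. Could DTT without oxygen reduce it and encourage conversion to a [4Fe–4S] form? A-type proteins can hold either type, so that deserves a thought. However, we are adding no iron, sulfide or strong reductant such as dithionite, and DTT is routine in anaerobic work on [2Fe–2S] proteins. That gives us no good reason to expect conversion, and the planned spectrum and iron assay, along with the starting CD signal, should reveal a substantial change.

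The nickel resin and imidazole might cost us some cluster, but they would do so in either location, and DTT comes only after the nickel step. DTT can also influence cluster transfer, but that concerns the assay buffer wherever we purify. Our 5 mg target requires 1.25 mg per litre, which is modest and depends mainly on expression. Finally, the transfer runs under nitrogen, so protein made in the box can go straight into sealed cuvettes without bringing dissolved oxygen along.

We should take the glovebox slot, and I am confident it would be the better choice even if the bench were free. We just need to deoxygenate the buffers and equilibrate both columns with them before lysis.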